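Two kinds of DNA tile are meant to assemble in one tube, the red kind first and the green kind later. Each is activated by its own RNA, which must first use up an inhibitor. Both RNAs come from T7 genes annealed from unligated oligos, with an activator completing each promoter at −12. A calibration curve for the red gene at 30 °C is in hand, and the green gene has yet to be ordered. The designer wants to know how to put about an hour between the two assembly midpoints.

The interval follows from how each RNA accumulates. After a lag L, steady transcription at rate r yields r(t − L) of RNA. With fast one-to-one binding, this must neutralize free inhibitor I and then activate half the tile concentration T. Therefore:

Half-response time = L + (I + T/2)/r.

It is tempting to give both genes the same r because their promoter sequences match. However, r depends on which strand is nicked. A template nick at −12 gives nearly intact performance, while a non-template nick roughly doubles response time.

Give red a continuous non-template strand, with its activator completing the template. Give green a continuous template strand, with its activator completing the non-template. Reducing polymerase would slow both genes.

If lags and concentrations match, assembly is fast, and green runs at half red's rate, subtraction gives:

Interval ≈ (I + T/2)/r(red).

For an hour's separation, start with I = r(red) × 60 minutes − T/2, making sure the red calibration used the fast layout.

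The ranking is better established than the ratio, and lags may differ. Time both layouts with the same transcript and enzyme batch, alongside intact and activator-free controls, then adjust I.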